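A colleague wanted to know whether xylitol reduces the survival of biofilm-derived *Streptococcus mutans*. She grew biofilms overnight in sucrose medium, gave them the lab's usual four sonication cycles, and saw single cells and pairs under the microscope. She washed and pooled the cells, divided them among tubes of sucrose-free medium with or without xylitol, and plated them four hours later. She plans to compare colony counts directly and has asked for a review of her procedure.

Her sonication routine suits this experiment. The time to question it is when an intact, glucan-rich biofilm meets xylitol before being broken up. Within four hours, the stress can make that biofilm harder to disperse, apparently because a surface lectin fastens cells to the surrounding matrix. Settings chosen on untreated material then leave chunks in the treated samples, and each chunk grows as one colony. Such a design needs settings chosen on its toughest treated group.

Here, however, sonication came first. Every biofilm was untreated when it was dispersed, and both arms were drawn from one washed suspension. Xylitol cannot have changed the efficiency of a step that was finished before it was added, so there is nothing to recalibrate.

She should go ahead as planned. For each tube, CFU per ml equals the colony count multiplied by the dilution factor and divided by the volume plated in ml. She can then subtract the xylitol log10 count from its matched control and summarize that difference across independently grown batches.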